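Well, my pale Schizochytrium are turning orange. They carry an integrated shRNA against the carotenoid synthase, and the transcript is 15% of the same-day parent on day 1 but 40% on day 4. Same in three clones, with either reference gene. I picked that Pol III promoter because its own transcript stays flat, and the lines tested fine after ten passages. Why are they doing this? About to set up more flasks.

Most likely silencing weakens in older cultures, just as carotenoid production picks up, and 40% transcript is plenty to make pigment. In Schizochytrium this can happen even with a steady promoter, and passage tests miss it because they compare cultures of the same age.

1. Schizochytrium lacks an RNA-dependent RNA polymerase (RdRP) to amplify silencing. That's my first bet, though the cause isn't proven. For lasting knockdown, try expressing the Schizosaccharomyces pombe RdRP, comparing the same line with and without it through day 4.
2. Hairpin transcription may be falling as nutrient depletion represses Pol III, which a very stable native transcript could hide. Then try feeding, or a promoter confirmed to drive silencing late.
3. Synthase transcription may be rising enough to outrun the shRNA. Check your existing parent data for a rise from day 1 to day 4. A second hairpin or more copies would help.
4. Processing or Argonaute activity may decline late, in which case a knockout is the dependable route.

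In the new flasks, run the parent and a clone with and without nitrogen replenishment from day 2, keeping glucose available and lighting equal. Freeze pellets daily for target qPCR and stem-loop qPCR of the guide. Falling guide fits either of the first two causes, with rescue by feeding favouring the second, or poor processing if precursor accumulates. Steady guide points to the third if the synthase is induced, and otherwise to Argonaute.

Compare pigment per dry weight against the matching parent, since feeding itself changes colour. If you just need pale cells now, harvest by day 2.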